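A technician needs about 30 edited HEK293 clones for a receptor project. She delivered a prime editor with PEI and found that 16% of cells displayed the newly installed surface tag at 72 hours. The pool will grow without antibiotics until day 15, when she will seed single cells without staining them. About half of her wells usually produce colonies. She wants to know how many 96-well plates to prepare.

The plate count depends on the edited fraction f on seeding day. With colony recovery c, W wells yield Wcf edited clones on average, so K clones require W = K/(cf).

Substituting 0.16 gives 375 wells, or four plates. However, that fraction is likely to drop after 72 hours, even for a heritable tag with no growth cost. Cells that receive enough plasmid to be edited probably also bear the most delivery toxicity.

Start with an edited fraction p. While other cells double g times, let edited cells double g − d times. Their numbers are then proportional to (1 − p)2^g and p2^(g − d). Dividing edited by total gives

f = p/[p + (1 − p)2^d].

If d were 1, f would be 0.087, requiring about 690 wells, or eight plates. This is only an illustration, because evidence for the loss is sparse and its size must be measured.

1. Stain a sample every three days until the fraction steadies. Use the reading closest to seeding as f, record f/p as retention, and add spare plates for chance variation.

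2. Sort tagged and untagged cells and allow recovery. Follow 1:1 mixtures of tagged with untagged, and tagged with parental, every three days for twelve days. Constant ratios despite losses in the pool point to delivery. If the tag is on a transgene, also compare cultures with and without linked-marker selection to detect silencing.

3. If W is impractical, repeat with a less toxic reagent, chosen by its late yield.

4. Failing that, integrate editor and guide using piggyBac, with continuous selection for P2A-linked puromycin resistance. Choose CAG, because an integrated CMV editor can be much less effective. Low editing after a week calls for an expression check before guide redesign.

5. Excise any transposon before seeding, since some clones resist removal. Use excision-only transposase and thymidine kinase counterselection, confirm by qPCR, and measure f again.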